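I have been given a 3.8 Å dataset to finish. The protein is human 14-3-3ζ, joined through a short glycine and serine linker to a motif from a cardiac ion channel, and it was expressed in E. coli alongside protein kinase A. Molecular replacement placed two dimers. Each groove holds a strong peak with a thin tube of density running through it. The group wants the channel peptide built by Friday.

Copying a known complex would assume which serine is bound. The kinase can apparently phosphorylate a linker serine just ahead of the motif's arginines, and that segment can bind backwards, filling the same phosphate pocket. Evidence for this is thin, so I will check each groove. Starting at the conserved C-terminal tryptophan of every nearby subunit, symmetry mates included, I will trace peptide-free density and count residues to the phosphate. A continuous path too short for the channel serine implicates the linker. I will refine feasible candidates identically in both directions and compare omit maps. Future linkers get no serine or threonine.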